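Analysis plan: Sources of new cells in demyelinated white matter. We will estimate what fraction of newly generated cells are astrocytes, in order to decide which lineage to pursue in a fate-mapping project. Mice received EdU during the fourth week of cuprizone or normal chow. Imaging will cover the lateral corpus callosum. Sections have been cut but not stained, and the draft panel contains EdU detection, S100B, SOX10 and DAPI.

The fields are lateral, where S100B can miss roughly a third of astrocytes. Any EdU-positive cells among those would be classed as nonastrocytic, understating the lineage's contribution. We will therefore use GFAP provisionally and co-stain spare sections from both diets for both markers. Among EdU-positive, SOX10-negative cells, each marker's coverage will be the number it labels divided by the number labeled by either. This is an upper bound. Lineage fractions will be calculated with the marker whose coverage is high and comparable between diets, or with locally validated ALDH1L1 if neither qualifies.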